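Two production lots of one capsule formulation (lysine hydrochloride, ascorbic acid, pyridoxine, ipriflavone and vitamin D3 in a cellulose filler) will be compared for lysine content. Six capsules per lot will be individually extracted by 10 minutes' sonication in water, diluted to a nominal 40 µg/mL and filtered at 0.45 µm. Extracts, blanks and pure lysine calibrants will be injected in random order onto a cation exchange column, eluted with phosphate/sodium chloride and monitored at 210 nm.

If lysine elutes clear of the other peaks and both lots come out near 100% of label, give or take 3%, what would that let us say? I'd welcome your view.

My first thought is that lysine absorbs weakly at 210 nm, so a little of a stronger absorber beneath its peak could inflate the result. Ascorbic acid should pass through a cation exchanger early, however, while ipriflavone and vitamin D3 barely dissolve in water. Pyridoxine is the plausible interferent because it can be retained, but you are supposing that lysine is resolved. A hidden contribution would also need to offset a real shortfall almost exactly, which seems unlikely.

I also wonder about extraction. Lysine hydrochloride is very soluble, and cellulose has little capacity to bind it, so ten minutes' sonication should be ample. Substantial losses would show up as low results.

I would therefore conclude that both lots contain about their labelled amount of lysine, with no difference evident at a resolution of a few percent. Calibrants and label need to be expressed on the same basis, since lysine makes up about 80% of the hydrochloride's mass. If the 3% is the spread between capsules, it also suggests consistent filling, although six capsules fall short of a formal uniformity test. The conclusion covers lysine alone and says nothing about the amounts of the other ingredients.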